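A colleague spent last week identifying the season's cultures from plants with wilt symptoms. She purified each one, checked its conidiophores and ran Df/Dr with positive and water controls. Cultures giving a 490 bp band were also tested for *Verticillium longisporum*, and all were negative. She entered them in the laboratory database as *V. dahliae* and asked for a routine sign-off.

Sequence ITS from every culture before approving these entries. Excluding *V. longisporum* leaves *Gibellulopsis nigrescens* in play, and it has similar morphology, overlapping hosts and the ability to give that band. *V. isaacii* can give it too. Her controls could not expose either mistake. She should use ITS1/ITS4, build a tree alongside authenticated representatives of both genera, and keep the name only where a read groups with *V. dahliae*. Meanwhile, the entries are presumptive. The error rate is not well known, although running confirmed *G. nigrescens* would test her assay's susceptibility.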